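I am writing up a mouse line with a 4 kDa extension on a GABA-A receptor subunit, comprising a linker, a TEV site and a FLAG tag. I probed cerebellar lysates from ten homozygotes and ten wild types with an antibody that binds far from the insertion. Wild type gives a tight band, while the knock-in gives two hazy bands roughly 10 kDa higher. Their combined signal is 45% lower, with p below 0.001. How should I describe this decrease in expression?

A 4 kDa addition that splits the band and shifts it by 10 kDa is changing how the subunit behaves on the blot. It may also reduce detection, which neither your distant epitope nor your p-value excludes. For now, write "reduced blot signal, with abundance unresolved."

To resolve it, remove the tag before electrophoresis. Homogenize both genotypes without SDS, heat or cysteine-alkylating inhibitors, and set up matched tubes with and without TEV for every mouse. Pilot 2 µg TEV per 100 µg protein for an hour at 30°C, in pH 8 buffer containing 1 mM DTT. Digestion is complete when the subunit lacks FLAG signal and forms one band near wild type.

Then denature and run all four groups together, using your subunit antibody. From loading-normalized whole band regions, compute knock-in/wild-type ratios of means with confidence intervals across mice. Wild-type signal should be unaffected by TEV.

The cleaved ratio is your expression estimate. A value near one means the deficit arose in detection, whereas a low value supports a true decrease. Confirm either outcome by immunostaining.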